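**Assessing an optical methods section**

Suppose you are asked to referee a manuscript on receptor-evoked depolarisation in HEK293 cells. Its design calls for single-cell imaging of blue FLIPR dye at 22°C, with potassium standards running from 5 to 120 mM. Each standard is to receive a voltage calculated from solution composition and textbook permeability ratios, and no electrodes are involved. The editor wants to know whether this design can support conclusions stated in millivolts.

The permeability ratios come from other cells. In some HEK cultures, putting such ratios into the Goldman-Hodgkin-Katz (GHK) equation yields voltage changes that are a third to a half too small. In the same cultures, a Nernst fit above 10 mM K⁺ agrees with voltage clamp to about 10%.

The most useful number to request is therefore the dye's fitted sensitivity, or apparent charge, |z|. Under voltage clamp it is about 0.7. Assigning the standards too narrow a voltage range raises |z| and shrinks every reported response, and too wide a range does the opposite.

Ask the authors to do the following for each preparation.

1. Confirm that K⁺ replaces Na⁺ and that dye and quencher concentrations stay fixed.
2. Measure background-subtracted fluorescence at baseline, F0, and on each plateau, F, after about 30 seconds.
3. Regress ln(F/F0) on ln(K/5) for three or four standards above 10 mM. Leave the intercept free, because cells deviate from Nernst near resting K⁺.
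4. Show the plot and report its slope, which is |z|.
5. If the plot is straight and the slope is near 0.6–0.7, adopt ΔV = (25.4 mV/|z|) × ln(F/F0) as a working conversion.

The slope matters even after the change of equation. Nernst requires K⁺ to dominate the potential, and some lines, HEK293T among them, can depolarise by only half the predicted amount or less. A slope well under 0.6 thus raises the possibility of responses exaggerated twofold or more. A value of 1 or above, which GHK can produce, hints that they are understated. Multiplying the GHK results by their own |z|/0.7 previews the correction roughly, to the extent that 0.7 applies to the authors' microscope.

For this manuscript, recommend revision with the refit, and require electrical verification if the plot curves or the slope falls clearly outside the expected range.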